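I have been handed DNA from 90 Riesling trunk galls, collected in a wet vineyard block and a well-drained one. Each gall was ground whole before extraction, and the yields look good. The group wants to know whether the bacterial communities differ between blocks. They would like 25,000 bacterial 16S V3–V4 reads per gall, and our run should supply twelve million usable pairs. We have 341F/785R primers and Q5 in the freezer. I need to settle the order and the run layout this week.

I should order a reverse primer whose 3′ base mismatches grapevine chloroplast, with a phosphorothioate bond between its last two bases. Our standard pair amplifies both organelles, which could take nearly all my reads. One terminal mismatch can almost eliminate chloroplast without blockers, but I expect Q5 to proofread an unprotected mismatch away and restore amplification. The bond prevents that. Non-proofreading Taq is my alternative.

First I'll align the primers against both organelles' small-subunit genes and choose a terminal base conserved in bacteria but different in chloroplast. If mitochondria match there, they will keep amplifying.

Next I'll check database coverage, allowing no mismatches in the last five bases. I expect to lose nearly all Cyanobacteria and some Chloroflexi, Planctomycetes and Synergistetes. If those matter to the group, we need another approach.

For PCR, I'll adapt a NEBNext recipe to Q5. It uses one reaction with adapter-bearing primers and 30 cycles of 98°C for 30 seconds, 58°C for 30 seconds and 65°C for one minute, followed by gel purification.

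Labs have had mixed results, and I can't count on the unexplained exception of an unprotected primer working with a proofreader. I'll sequence a few extracts from each block with both primer pairs, count chloroplast, mitochondrial and bacterial reads separately, and confirm organelle assignments against grapevine references. If chloroplast persists, I'll recheck the mismatch, bond and enzyme.

Only once it almost disappears can I provisionally expect 30–90% bacterial reads, with the rest mostly mitochondrial. Capacity is N = R × f / (D × s), using usable pairs R, lowest pilot bacterial fraction f, target depth D and pooling margin s. With f = 0.3 and s = 1.5, I get 12,000,000 × 0.3 / (25,000 × 1.5) = 96 galls. Sparsely colonised galls could lower that, so I'll consider a mitochondrial blocker if mitochondria limit depth.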